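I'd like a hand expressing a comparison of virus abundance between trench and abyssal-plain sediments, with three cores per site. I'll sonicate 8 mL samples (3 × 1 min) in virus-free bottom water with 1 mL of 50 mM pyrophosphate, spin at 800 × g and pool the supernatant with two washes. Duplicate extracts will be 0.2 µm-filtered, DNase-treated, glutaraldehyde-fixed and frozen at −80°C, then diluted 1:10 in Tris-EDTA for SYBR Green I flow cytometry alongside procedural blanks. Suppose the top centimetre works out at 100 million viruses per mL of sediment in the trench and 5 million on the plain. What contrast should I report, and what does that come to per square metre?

The viruses start in porewater or attached to grains. Pyrophosphate and sonication release many, and the washes recover more, but some remain in the pellet. Filtration removes large or still-attached viruses, DNase removes free DNA, and fixation and freezing cost a further share. These losses lower both totals. Recovery could differ with sediment texture, but erasing the contrast would require twentyfold poorer recovery on the plain. A rough twofold difference is more credible for identically treated deep-sea muds.

At the cytometer, faint viruses may be missed and debris counted, and procedural blanks contain no sediment debris. However, spinning, filtration and DNase remove much of the interference, and a shared background would shrink the contrast. Creating it would require about 95% of trench events to be spurious, which is unlikely with a recognisable virus population. Assuming roughly 25 mL of pooled extract, even the plain sample gives about 160,000 particles per mL after dilution, a countable concentration.

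The contrast to report is about twentyfold higher abundance in the trench. One square metre, one centimetre deep, holds 10,000 mL, giving 1 × 10¹² viruses per square metre in the trench and 5 × 10¹⁰ on the plain. Both should be labelled as extractable virus-like particles in the top centimetre, uncorrected for recovery.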